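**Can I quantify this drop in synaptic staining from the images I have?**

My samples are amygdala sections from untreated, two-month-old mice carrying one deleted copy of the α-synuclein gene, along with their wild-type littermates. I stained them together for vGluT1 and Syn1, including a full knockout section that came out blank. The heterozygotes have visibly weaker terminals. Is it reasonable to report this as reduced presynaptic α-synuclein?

**Best answer:** Yes, go ahead with those images. Weak Syn1 staining becomes ambiguous in brains where α-synuclein is aggregating, such as those with seeded or Lewy pathology. There, residues 91–99 may become inaccessible while the protein stays put, and you would confirm the result with an antibody against the C-terminal end.

Your mice are young and untreated, and they simply lack one gene copy. They make less of the normal protein, with no reason for its epitope to be hidden. A second antibody would add little, and your blank knockout already supports specificity.

Select terminals from the vGluT1 channel so that faint ones are included. Measure Syn1 in each, remove the background, and reduce the data to a single average for each animal. The percentage reduction is 100 × (1 − heterozygote mean / wild-type mean). Give it with a confidence interval, treating mice as the replicates, and report terminal density alongside it.

If you also want a percentage of positive terminals, set the cutoff on the knockout and use it for both genotypes. Keep intensity as the headline, since a terminal can slip under that cutoff while still containing protein.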